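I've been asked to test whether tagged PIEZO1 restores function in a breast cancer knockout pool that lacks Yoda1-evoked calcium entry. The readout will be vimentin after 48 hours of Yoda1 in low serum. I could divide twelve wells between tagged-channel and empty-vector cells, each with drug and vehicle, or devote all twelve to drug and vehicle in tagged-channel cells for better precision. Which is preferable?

The second layout takes a slow response to be zero because a fast one is missing. Yet a chemical that sits on cells for days has opportunities to work through something besides its known target.

If Yoda1 raises vimentin in this pool anyway, I'd count that rise as rescue and might approve a dead construct. Extra wells would just make the wrong answer more precise.

In many settings, removing PIEZO1 does remove Yoda1's slow effects. Results aren't uniform across labs, though, and part of the vimentin response can outlast the loss of calcium entry. I need to find out how our pool behaves.

I'll take the first layout, repeat it independently at least three times, and add scrambled-guide cells to show the normal response. Rescue will mean a larger log fold change with the tagged channel than with empty vector, each against its own 48-hour vehicle. If empty-vector cells respond, I'll need validated null clones to tell off-target action from surviving functional cells.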